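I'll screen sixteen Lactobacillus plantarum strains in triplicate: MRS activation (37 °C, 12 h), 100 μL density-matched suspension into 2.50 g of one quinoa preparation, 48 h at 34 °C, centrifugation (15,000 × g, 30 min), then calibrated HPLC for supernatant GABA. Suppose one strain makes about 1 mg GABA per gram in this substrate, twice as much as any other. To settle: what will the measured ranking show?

The lead to be explained is at least 0.5 mg GABA per gram, or about 1.25 mg per vessel, so any artefact must supply that much selectively to one strain.

Quinoa provides more than nutrients: it contains some GABA and, unless heated, may retain glutamate decarboxylase and proteases. However, every strain receives the same preparation, and a common background narrows ratios without changing their order. Differences in acidification could alter plant enzyme activity, but density-matched strains of one species should acidify broadly alike over 48 hours. A twofold lead for just one is unlikely to arise that way.

The inoculum may also carry MRS, which contains glutamate. Even unwashed, 100 μL at roughly 1–2 mg/mL free glutamate could yield only about 0.03–0.06 mg GABA per gram, around a tenth of the gap and similar for all strains.

Centrifugation removes cells and solids, along with some trapped liquid, while leaving other amino acids in the HPLC sample. GABA is highly water-soluble and is exported by the bacteria, so recovery should be comparable throughout. An interfering peak would have to be both large and peculiar to one strain, which nothing here suggests.

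The measured ranking should therefore put that strain first, at about 1 mg/g and roughly twice the runner-up, correctly identifying the best producer in this quinoa under these conditions. Closely matched strains below it may swap places. An uninoculated quinoa sample would establish net production, but subtracting it would not change the winner.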